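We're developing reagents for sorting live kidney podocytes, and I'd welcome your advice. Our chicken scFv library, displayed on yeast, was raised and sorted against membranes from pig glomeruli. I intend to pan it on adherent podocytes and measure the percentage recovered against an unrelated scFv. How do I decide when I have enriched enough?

Judge by cell versus matrix recovery. Glomerular membranes can carry extracellular matrix, so matrix binders may dominate, stick to your cultures and beat your control. Collagen depletion would probably miss most.

Decellularize podocyte cultures without enzymes. Begin every round, including the first, with two hours on that matrix at 4°C, then transfer unbound yeast to live podocytes. Calculate output over input for both surfaces. Stop when cell recovery greatly exceeds matrix and control recoveries. This is extrapolated from limited brain vessel work, so verify individual scFvs on both surfaces.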